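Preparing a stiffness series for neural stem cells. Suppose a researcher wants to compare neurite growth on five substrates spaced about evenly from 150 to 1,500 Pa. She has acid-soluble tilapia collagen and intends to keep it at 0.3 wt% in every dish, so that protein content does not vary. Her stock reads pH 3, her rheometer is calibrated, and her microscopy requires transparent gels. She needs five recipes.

She should crosslink the acidic solution with EDC, always adding NHS at one tenth of the EDC molarity. Conventional proportions of one half or more lose the orderly dose response on which even spacing depends.

Suitable final EDC concentrations are 22, 37, 53, 77 and 100 mM, paired with 2.2, 3.7, 5.3, 7.7 and 10 mM NHS. There is little to gain outside this window. A 10 mM mixture barely holds together, while doses beyond 100 mM add little stiffness and cause no softening.

The reagents are dissolved in water with a fixed amount of NaCl. Neutralizing buffer is omitted because it promotes turbid fibrils. She combines the ice-cold solutions, shakes about 20 times, and spins for one minute at 1,000 rpm and 4 °C. Each 35 mm dish promptly receives 2 mL and stands overnight at 25 °C. Six 40-minute PBS washes and a vitronectin coating precede seeding.

These recipes may shift with collagen lot, salt and pH, so she should first measure 22, 50 and 100 mM gels at 37 °C and interpolate between neighbors.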